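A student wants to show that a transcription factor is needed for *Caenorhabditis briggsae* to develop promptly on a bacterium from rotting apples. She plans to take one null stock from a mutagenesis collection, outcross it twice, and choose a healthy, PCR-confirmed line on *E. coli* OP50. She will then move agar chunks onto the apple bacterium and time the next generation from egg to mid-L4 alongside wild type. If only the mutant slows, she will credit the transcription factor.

**1. Would that result support her conclusion?**

It would not be enough. It would show that something in the line matters on the new food. Two outcrosses leave some background mutations behind, and choosing a healthy line on OP50 cannot exclude those that are nearly silent there.

This happens in *C. elegans*. RB2355 is severely delayed on *E. coli* HT115 but not OP50, with no RNAi involved. Its listed lesion is a *lev-1* deletion, yet the cause is a second mutation, in the copper importer *chca-1*. For her species and bacterium, a hidden mutation is a risk to check, with no reason to assume that copper is involved.

**2. How should she set up the growth comparison?**

She should time mutant and wild type side by side on OP50 and on the actual assay plates. On each food, she subtracts the wild-type time from the mutant time. A larger gap on the apple bacterium is the extra delay that needs explaining.

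She should also replace chunking with bleached, washed eggs. Chunks carry the old food, and just 1% OP50 mixed into HT115 lessens the *chca-1* delay. A mixed lawn could likewise make her line look healthier than it is.

**3. If there is extra delay, what decides which gene is responsible?**

The most useful test is an independent null, such as a CRISPR deletion, grown on the pure apple bacterium. Since both alleles are nulls, normal growth in the new one casts suspicion on the original background. She should also time genotyped outcrossed lines on that food, both with and without the listed allele. Delay in a line that has lost it points to a second mutation.

If the independent null grows normally, she should drop the claim and use that null for further work. If both alleles share the delay and a wild-type copy rescues it, she should credit the transcription factor.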